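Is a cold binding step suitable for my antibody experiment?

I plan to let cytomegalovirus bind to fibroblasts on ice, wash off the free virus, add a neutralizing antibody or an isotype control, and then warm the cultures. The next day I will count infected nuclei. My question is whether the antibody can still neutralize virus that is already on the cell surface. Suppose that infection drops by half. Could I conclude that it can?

Binding virus on ice is the standard way to separate attachment from what follows, and its weakness appears when people treat virus first, see normal cold binding, and declare attachment unaffected. The decoy PDGFR-alpha-Fc, for example, halves the cytomegalovirus retained by fibroblasts at 37°C while seeming to leave cold binding alone, although the cold evidence is thin and unmatched. A claim that an inhibitor acts only after attachment therefore needs matched warm and cold particle counts, with penetration scored separately.

In your design, however, the antibody arrives after binding and washing. Both groups start with the same load of attached virus, and you are asking only whether that virus can still be stopped. Whatever the antibody might do to the attachment of free particles has no bearing on that answer, so you do not need a warm binding arm.

Go ahead as planned. Wash all wells equally, add antibody or isotype control while they are still cold, warm them together, and compare infected nuclei. If infection reproducibly halves relative to the control, conclude that the antibody neutralizes cell-bound virus.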